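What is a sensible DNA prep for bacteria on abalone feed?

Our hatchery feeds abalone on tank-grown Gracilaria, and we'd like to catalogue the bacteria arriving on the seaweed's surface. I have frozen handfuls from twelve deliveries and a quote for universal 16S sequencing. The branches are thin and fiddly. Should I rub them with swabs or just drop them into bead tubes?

**Best answer**

I'd do neither. Both break algal cells, and your primers will amplify the chloroplast DNA that escapes. You can soak the bacteria loose instead, even from frozen branches.

Put 1.5–5 g of similar lengths, minus growing tips and holdfasts, into enough sterile phosphate-buffered saline to cover them. Include 1% BFR Peroxyvir, a detergent–enzyme biofilm remover, because saline alone recovers little. Leave this shaking for two hours (180 rpm, 25 °C).

Now centrifuge twice. After 15 minutes at 300 × g, save the liquid and discard the seaweed debris. Give that liquid 10 minutes at 10,000 × g and 4 °C, and save the pellet. Extract it without beads, starting with GeneJET Genomic, as soil kits can push chloroplast reads back up.

Red seaweeds may still lose over a third of their reads to chloroplasts, and experience is limited to a few species. Sequence three portions of one delivery and a reagent blank first. Check that the replicates agree, measure the chloroplast fraction f, and buy your desired bacterial reads divided by (1 − f).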